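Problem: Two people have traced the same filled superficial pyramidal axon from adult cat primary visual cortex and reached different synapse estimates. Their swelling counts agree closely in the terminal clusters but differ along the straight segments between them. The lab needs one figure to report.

The usual first move is to agree on a size cutoff and recount. That helps, but even matching counts will overstate synapses on straight segments nearly twofold, because about half those swellings enclose mitochondria and no vesicles. After fixing the cutoff, keep two subtotals. Take cluster swellings at face value, multiply straight-segment swellings by 0.55, and add the results. The multiplier is approximate and probably depends on your cutoff, so show results for 0.4 and 0.7 too, and verify it with serial electron microscopy where possible.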